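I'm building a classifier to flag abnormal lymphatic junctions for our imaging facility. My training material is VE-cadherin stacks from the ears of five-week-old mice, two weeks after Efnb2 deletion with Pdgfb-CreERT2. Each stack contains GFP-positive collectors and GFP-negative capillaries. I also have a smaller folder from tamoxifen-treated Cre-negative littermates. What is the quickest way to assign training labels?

Most people would let the GFP channel do it, calling positive cells abnormal and negative cells normal. That risks teaching your classifier that damaged buttons are healthy. By this time point, collector disruption alone can disorder junctions in the untargeted capillaries that feed those vessels.

Build the normal class from the littermate folder, and image more littermates if it is too small. Separate capillaries from collectors using blind ends, valves and position, as LYVE1 becomes unreliable in mutants. Then have someone annotate junctions blind to genotype and GFP. Collector labels should be linear, thick or reticular, jagged, or discontinuous. Capillary labels should reflect whether button length, spacing and orientation fall within littermate ranges. Hold out whole mice for validation.

Avoid labeling every mutant capillary abnormal, too. The effect is known only from images, and your annotations will have to establish how common it is. Finally, tell facility users that a flagged capillary, even in a pan-lymphatic knockout, does not show that the gene acts in that capillary.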